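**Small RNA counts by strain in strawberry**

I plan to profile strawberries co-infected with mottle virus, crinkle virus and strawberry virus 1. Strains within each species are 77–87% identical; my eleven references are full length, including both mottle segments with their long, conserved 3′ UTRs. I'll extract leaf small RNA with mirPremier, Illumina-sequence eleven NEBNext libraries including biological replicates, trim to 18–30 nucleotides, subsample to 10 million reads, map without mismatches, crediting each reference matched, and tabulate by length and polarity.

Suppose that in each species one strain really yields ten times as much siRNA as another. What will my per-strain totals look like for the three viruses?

Exact mapping distinguishes two strains only when a read covers a position where they differ. With evenly scattered differences, roughly 0.4% of 21-mers would be shared at 77% identity and 5% at 87%, and local conservation raises that somewhat. A long, nearly identical UTR is different: many of its reads match both segments of both strains, so one molecule can be credited four times.

For crinkle virus and strawberry virus 1, the dominant strain should remain obvious, although the gap will narrow. If 1–10% of reads are shared, a true tenfold difference appears as roughly ninefold to fivefold.

For mottle virus, expect inflated totals that look much more alike. As an illustration, suppose the strains yield 100 and 10 reads, with a fifth coming from UTR sequence common to all four references. Those 22 reads add 44 counts to each strain once you sum its segments. The totals become 124 and 52, only about 2.4-fold apart, and most of the minor strain's count belongs to the major one. A UTR hotspot would flatten the ratio further. The minor strain's length and polarity profiles will also largely reflect the major strain, and every replicate will repeat the distortion.

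Compare strains using only strain-specific reads, normalised to the number of distinguishing positions, and report shared reads once in a separate category. That should bring all three ratios back towards tenfold.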